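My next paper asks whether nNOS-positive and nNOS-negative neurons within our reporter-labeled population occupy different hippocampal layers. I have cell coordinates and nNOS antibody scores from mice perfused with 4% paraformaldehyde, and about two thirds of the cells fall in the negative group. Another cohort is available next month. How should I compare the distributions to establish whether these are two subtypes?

Your comparison depends on the negative group really lacking nNOS. Fixation with 4% paraformaldehyde can hide something like half the positive somata, so an apparent subtype could consist largely of weaker expressers.

Reclassify using next month's cohort. Fix briefly in 1% paraformaldehyde, avoiding 4% even during perfusion, because cutting the time alone may not restore staining. Timing is not validated, so try immersing blocks for one, two or four hours at 4°C, and keep the shortest that preserves layers and reporter throughout. Match stimulation history, and stain some 4% tissue in the same session to see how much your antibody is affected.

Score in thin confocal planes, especially near the pyramidal layer, where newly visible nNOS in pyramidal cells could be assigned to a labeled neighbor. Record each neuron as soma-positive, process-only or undetected.

Then calculate double-positive somata over all labeled somata for each layer, and compare layers with mice as the replicates. These fractions are minimums, so seek independent evidence before calling the undetected cells a separate subtype.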